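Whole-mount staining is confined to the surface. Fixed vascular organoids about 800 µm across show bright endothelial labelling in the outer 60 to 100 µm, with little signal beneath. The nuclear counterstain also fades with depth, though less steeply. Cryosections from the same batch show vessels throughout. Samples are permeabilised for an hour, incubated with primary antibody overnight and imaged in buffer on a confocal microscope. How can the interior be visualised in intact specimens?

Clear the organoids and lengthen the staining. The fading nuclear signal points to light scattering, which limits imaging in buffer to roughly 100 µm, while the steeper endothelial loss suggests poor antibody penetration as well.

For the next batch:

- Trim away surrounding gel and fix in 4% paraformaldehyde for one to two hours.
- Permeabilise and block for 24 hours in 0.5 to 1% Triton X-100 with 5% serum.
- Incubate with primary for three to four days and secondary for two to three, rocking at room temperature with azide. Wash for a day after each, and favour far-red dyes.
- Dehydrate through ethanol and clear in ethyl cinnamate, using glass or polypropylene. RapiClear or CUBIC is better if fluorescent proteins or dimensions must be preserved.
- Image with a 10x or 20x objective with at least 1 mm working distance, matched to the mountant where possible, increasing laser power with depth.

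To separate the causes first, bisect an already stained organoid and image the cut face. A labelled centre means clearing alone should suffice, whereas a dark one confirms limited penetration.

If a bright rim persists, the outer vessels may be depleting the antibody, so increase its concentration and volume, or try labelled Fab fragments or UEA-I lectin for human endothelium. The fallback is 200 µm vibratome sections.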